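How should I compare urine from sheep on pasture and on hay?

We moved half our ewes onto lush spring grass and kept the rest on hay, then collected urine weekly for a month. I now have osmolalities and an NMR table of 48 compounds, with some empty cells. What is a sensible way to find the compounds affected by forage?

Most people would fill the blanks with half the detection limit and divide everything by osmolality. However, wet grass can dilute urine, and any constant or noise divided by a smaller number becomes a bogus pasture effect.

Treat nondetects as censored instead. Open your lowest-osmolality spectra and see which compounds still exceed their quantification limits. For those, plot uncorrected concentration versus osmolality with both axes logged, also splitting by forage and week. Divide when the slope is roughly one. If a compound barely moves across osmolalities, analyze it separately without dividing.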